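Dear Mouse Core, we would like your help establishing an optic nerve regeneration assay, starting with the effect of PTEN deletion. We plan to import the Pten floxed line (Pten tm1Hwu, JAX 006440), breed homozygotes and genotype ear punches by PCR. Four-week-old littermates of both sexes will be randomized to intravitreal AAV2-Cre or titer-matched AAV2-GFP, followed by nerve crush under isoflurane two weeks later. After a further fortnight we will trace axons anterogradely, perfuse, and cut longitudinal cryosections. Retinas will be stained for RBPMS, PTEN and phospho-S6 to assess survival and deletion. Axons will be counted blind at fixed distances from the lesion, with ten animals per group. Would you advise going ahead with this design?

For an axon to count as a result of PTEN deletion, several things must happen in order, beginning with the allele. This line has loxP sites around exon 5, which encodes the phosphatase core, so homozygotes should be essentially normal until Cre arrives and then lose the activity. Ear punches establish the inherited genotype only, but the retinal stains address deletion where it matters. Randomizing littermates balances genetic background.

Next we follow the virus. Intravitreal AAV2 transduces ganglion cells well, and two weeks should allow recombination and substantial decay of existing PTEN. Some cells will escape, which would weaken the effect rather than create one. Other inner retinal cells may also be transduced, so our conclusion concerns retinal deletion, which is enough for establishing the assay. Injection can provoke inflammation or lens injury that itself promotes growth, but the titer-matched GFP group shares that exposure. Phospho-S6 normally falls after injury, so its persistence alongside PTEN loss in RBPMS-positive cells would be informative.

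Then we follow the tracer. It travels from surviving cells along connected axons, so severed distal fragments should stay unlabeled, and the usual transport interval and a channel separate from GFP are ordinary parts of the method. Fibers spared by an incomplete crush would carry it too. However, these tend to run straight and far beyond the tortuous regenerating front, which longitudinal sections let us see, and sparing should not favor either group. Better survival could also raise axon counts, but the RBPMS counts let us judge that contribution. A fortnight should be enough for growth to extend clearly past the lesion.

I would advise going ahead as planned. I am fairly confident that this design will detect the effect, and the main remaining risk is variable injection and crush technique, which your controls and histology should expose.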